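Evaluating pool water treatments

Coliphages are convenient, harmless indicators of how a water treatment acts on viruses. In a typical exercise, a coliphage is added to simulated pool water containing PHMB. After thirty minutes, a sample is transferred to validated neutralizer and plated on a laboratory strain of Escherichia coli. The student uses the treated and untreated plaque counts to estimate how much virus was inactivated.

A single endpoint can flatter PHMB, which may aggregate phages without destroying them. Ten survivors stuck together count as one, however well the neutralizer works. Therefore, sample at several times and calculate a separate titer from each consecutive dilution. Dilutions should agree within counting error, and later titers should not rise beyond control variation. Repeated inconsistency suggests aggregation and makes inactivation unquantifiable. Even orderly results establish only plaque reduction, because aggregates may be stable. Evidence in coliphages is sparse, so use electron microscopy to distinguish intact clusters from damaged particles.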